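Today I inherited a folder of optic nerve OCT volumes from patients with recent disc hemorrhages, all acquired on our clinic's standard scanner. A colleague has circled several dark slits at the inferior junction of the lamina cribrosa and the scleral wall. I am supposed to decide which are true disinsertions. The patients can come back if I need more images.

Most people would first check neighboring slices and the en face view. But scleral birefringence can darken intact tissue in both, by shifting light into a polarization our scanner misses.

I need these patients rescanned on an instrument recording two orthogonal polarization channels, with reference powers balanced. From those complex signals, I will build |E1 + E2|² and find each slit again. Then I will view the identical slice as |E1|² + |E2|², which is polarization-independent. Slits that disappear are artifacts, and unshadowed survivors support disinsertion. Anything I cannot retest stays labeled "suspected defect, birefringence artifact not excluded."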